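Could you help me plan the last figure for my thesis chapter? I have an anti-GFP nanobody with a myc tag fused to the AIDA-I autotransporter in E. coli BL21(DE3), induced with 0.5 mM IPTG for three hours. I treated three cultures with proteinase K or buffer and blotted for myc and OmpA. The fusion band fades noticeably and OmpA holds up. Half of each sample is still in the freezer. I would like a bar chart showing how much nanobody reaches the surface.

Thaw those samples and blot for SurA before drawing anything. Nanobody fusions can make the outer membrane leaky, and OmpA may look fine even when nearly half of this soluble periplasmic chaperone is lost. Your fading band could be entirely internal protein, so its location is currently undetermined.

1. For each culture, plot the protease-to-buffer ratios for myc (F), SurA (S) and OmpA side by side.
2. Let the gap between F and S decide the caption. If it lies within the variation among cultures, say that display was not demonstrated.
3. If F is convincingly lower, you may quote 1 − F/S, explaining that this unvalidated approximation treats internal nanobody and SurA as equally vulnerable.
4. If much of the SurA has gone, leave out the percentage and repeat with less IPTG, checking for elongated cells by phase contrast.
5. Add a panel of anti-myc immunofluorescence on fresh, unpermeabilized cells, with known surface and periplasmic controls. Absent staining could mean a concealed tag, but together with matching F and S it points to internal nanobody.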